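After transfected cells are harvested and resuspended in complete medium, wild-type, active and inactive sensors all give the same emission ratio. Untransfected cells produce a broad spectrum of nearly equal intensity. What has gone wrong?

You are almost certainly measuring the medium. Riboflavin and serum components fluoresce broadly under CFP excitation, while phenol red absorbs some of the light. With untransfected samples nearly as bright as transfected ones, background dominates and every sensor gives the same ratio.

Wash the cells twice, resuspend in PBS or phenol-red-free HBSS at about a million per ml, and read promptly. Phenol-red-free medium still contains riboflavin, so it won't be enough. For CFP/YFP, excite at 433 nm and scan from 460 to 600 nm, looking for peaks near 475 and 527 nm. Scan medium alone and buffer alone too: if medium reproduces the broad spectrum, you have your answer.

If washing doesn't reveal clear peaks, check these next:

- Expression may be too low. Look under a microscope, or excite YFP directly at about 490 nm. If few cells are bright, optimise transfection, wait 48 hours or use HEK293T cells.
- Scattered light may be swamping the signal. Disperse clumps, narrow the slits to about 5 nm and add an emission long-pass filter.

Subtract the spectrum of untransfected cells at matched density before calculating the 527/475 ratio. Aim for a signal several times background, and confirm that active and inactive sensors separate before interpreting wild type. If expression stays low, use flow cytometry or microscopy to measure only the expressing cells.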